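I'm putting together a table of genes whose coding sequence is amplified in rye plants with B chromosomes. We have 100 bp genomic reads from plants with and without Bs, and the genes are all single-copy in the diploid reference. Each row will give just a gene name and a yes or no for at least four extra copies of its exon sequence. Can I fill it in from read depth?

Yes. Short-read depth can mislead when an exon-only excess is taken to mean retrocopies, since copies with introns can look that way too. Your table asks only whether exon sequence is amplified, which holds for either structure, so your existing reads are enough.

Divide each plant's exon depth by its genome-wide mean, then take the carrier-to-noncarrier ratio R. Estimate extra copies as 2R − 2, or as twice the carrier's scaled depth if the noncarrier's is below 1. Enter yes wherever the estimate reaches four.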